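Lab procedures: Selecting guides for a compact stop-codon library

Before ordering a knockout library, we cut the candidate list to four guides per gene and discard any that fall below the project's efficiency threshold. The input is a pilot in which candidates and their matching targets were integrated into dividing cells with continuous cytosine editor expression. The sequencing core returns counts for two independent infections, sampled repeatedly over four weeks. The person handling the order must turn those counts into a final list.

Score candidates on reads pooled from the pilot's stable period, which you should expect around days 10–17 and confirm before applying any threshold. Using the last sample can cost you good guides. After about three weeks, the edited fraction may shrink and the infections may disagree, even with excellent coverage. The edits remain in the DNA, but cells with low editor activity may be displacing the cells that carry them.

1. Check the pilot's design. It should have roughly 800 cells per construct and ideally cover days 3, 6, 10, 14, 17, 21 and 27, so that both the climb and any downturn are visible.
2. Set aside guides with fewer than 100 reads in any compared sample. They could pass or fail by chance.
3. Display mean C-to-T editing at positions 4–8 against time, alongside position-by-position replicate correlations and day-to-day correlations. The mean alone cannot show reproducibility.
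4. Mark the consecutive days that sit near peak editing and agree well. Cut off later days when editing or agreement declines, since they would drag scores down and shuffle ranks. Keep them if both hold, as the default dates have support from only one cell line.
5. Add edited counts across the marked days and divide by the added total counts, for each guide and position. Do this per infection, because samples from the same culture are not independent.
6. Review correlation and mean squared differences before combining infections. Well-correlated values can still land on opposite sides of a threshold.
7. Obtain each guide's correctly paired fraction by sequencing it with its target in early DNA. Use edited reads / (total reads × correctly paired fraction), so that lentiviral recombination does not make a good guide look weak.
8. Apply the threshold at the cytosine whose editing creates the stop codon, and order the best four passing guides per gene. Record the days used so that others can reproduce the list.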